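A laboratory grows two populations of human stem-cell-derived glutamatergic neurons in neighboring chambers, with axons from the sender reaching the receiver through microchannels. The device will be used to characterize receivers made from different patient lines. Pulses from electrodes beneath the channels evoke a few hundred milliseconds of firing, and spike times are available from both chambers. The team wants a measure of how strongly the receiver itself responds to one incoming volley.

Begin with what a pulse does. An axon excited midway conducts in both directions. The forward spike drives the receiver, while the backward spike can ignite a sender burst that returns through the channels. The recorded response therefore reflects both the intended volley and an echo.

The volley needs working sodium channels in the axons. The echo needs those too, but it also needs excitatory synapses in the sender. Only those synapses can be blocked without endangering the volley.

Tetrodotoxin (TTX) blocks the shared requirement, so it is safe only if it never reaches the stimulated segments. A calculated counterflow cannot guarantee this in channels packed with axons. Roughly nine tenths of evoked responses can disappear while the receiver's spontaneous firing looks normal. Glutamate antagonists reaching the same segments leave conduction intact.

The procedure follows from this difference.

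1. Record spontaneous and evoked baselines. Try 200 biphasic pulses of ±800 mV, 260 µs per phase, 3 seconds apart.
2. Give the sender 50 µM CPP and 50 µM CNQX to block NMDA and AMPA/kainate receptors.
3. Protect the receiver's synapses by keeping its fluid about 2 mm higher. Pressure is density × gravity × height difference, giving about 20 Pa regardless of well shape.
4. Since handling disturbs firing, exclude the first 20 minutes and include a sham medium exchange.
5. Repeat the train, counting spikes per electrode 10–300 ms after each pulse in both chambers. Sender responses should vanish and receiver responses persist. If the latter fade, investigate antagonist leakage.
6. Inspect the sender for intrinsic and directly evoked backward spikes, which need no synapses.

The receiver may now peak earlier, and its large and small spontaneous bursts should be analyzed separately. Its response still includes local recurrent activity, so monosynaptic claims require early, time-locked spikes that disappear when its own receptors are blocked.

Support for this approach is limited, and seepage is inferred, so verify step 5 in each human line.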